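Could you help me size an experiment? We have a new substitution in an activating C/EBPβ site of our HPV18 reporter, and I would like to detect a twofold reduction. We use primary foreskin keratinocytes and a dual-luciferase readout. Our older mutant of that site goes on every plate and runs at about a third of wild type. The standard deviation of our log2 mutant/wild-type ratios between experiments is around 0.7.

Keep your present cells and run six independent experiments. For 80% power at a two-sided 5% level, n is approximately 8(s/d)² + 2. Your standard deviation s is 0.7, and a twofold change makes the log2 effect d equal to 1, giving 5.9.

I would have asked for a host comparison first had you been using C33A. There, removing an activating C/EBPβ site usually changes little, conceivably because BRM and BRG1 are scarce, and stimulation by extra C/EBPβ gives false comfort. Your older mutant already loses activity in your keratinocytes, which is the direct evidence needed that they activate through this site.

In each experiment, transfect wild type and both mutants together at matched doses, with a fixed amount of normalizer. Average the technical wells and compute one log2 ratio per mutant. Test the new mutant's six values against zero with a one-sample t test, and give the back-transformed mean and 95% interval.

Published effects are not uniform, so keep checking your older mutant as you move between donors.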